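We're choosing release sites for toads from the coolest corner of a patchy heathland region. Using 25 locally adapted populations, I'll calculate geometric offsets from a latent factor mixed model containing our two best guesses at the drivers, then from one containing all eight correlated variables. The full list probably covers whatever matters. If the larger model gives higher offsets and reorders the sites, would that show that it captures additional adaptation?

Between those two runs you add related predictors without adding observations. That generally increases the variance of the coefficients, and because the expected square of an estimate includes its variance, a squared score can grow with no new signal at all.

So your six extra variables could raise and reshuffle the offsets even if the toads respond to none of them. Coefficient noise is probably why joint fits with so few populations can do well given only the true drivers, yet poorly given correlated extras. You might claim new adaptation while switching to worse release sites.

As you can't be certain of your two guesses, keep all eight variables but fit them one at a time, after standardizing. Collect the effects in one matrix B, with L SNP rows, and compute dᵀBᵀBd/L from each site's scaled differences d. Shared effects will be counted several times, so attend to the order and ignore the absolute size. The benefit has only simulation behind it, so check stability by dropping each population, then choose sites that remain near the low end of the stacked offsets.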